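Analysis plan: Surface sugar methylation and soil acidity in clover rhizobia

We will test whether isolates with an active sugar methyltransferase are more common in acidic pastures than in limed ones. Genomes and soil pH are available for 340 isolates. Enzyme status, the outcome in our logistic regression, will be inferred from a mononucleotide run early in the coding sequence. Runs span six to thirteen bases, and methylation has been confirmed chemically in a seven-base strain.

Otherwise identical seven-base alleles will be coded ON, and frameshifted alleles OFF. Lengths ten and thirteen will be recorded as in frame, with function missing. Added amino acids can inactivate an enzyme, so coding these ON could create or conceal a soil association. Because evidence for this comes from one enzyme, we will assay several independent isolates per length, with active and frameshifted controls, before finalising the regression. Meanwhile, each soil group's active fraction will be reported as ON/total to (ON + unresolved)/total.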